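A purification tag is supposed to let you fish out a receptor that still works. On the A2A adenosine receptor's inner tail, I read, a large one makes stimulating drugs much less potent, despite normal antagonist binding. It probably crowds the receptor's signalling partner.

Enzyme reporters for bacterial secretion can mislead too. A protein may be abundant and intact, yet enter host cells efficiently only when the reporter is on one particular end, possibly because the other placement hides a signal. Both attachments change the very activity under study.

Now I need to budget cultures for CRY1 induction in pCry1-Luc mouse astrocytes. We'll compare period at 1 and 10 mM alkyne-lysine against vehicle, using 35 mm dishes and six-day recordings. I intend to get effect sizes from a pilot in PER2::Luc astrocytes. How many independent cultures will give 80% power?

My calculation would rest on a fusion behaving like the original. Luciferase is the attachment, PER2 its carrier, and CRY1 the partner that might be crowded. A flat pilot could make the low dose seem hopelessly expensive to test. Unlike those researchers, I can't readily move the tag, but I have a line without it.

In suprachiasmatic slices, pCry1-Luc gives up to double the lengthening at high doses, and a clear response at 1 mM where PER2::Luc gives essentially none. The cause is unproven, and astrocytes may differ, so I'll pilot both lines with one virus batch and retain 1 mM. I'll put a discounted pCry1-Luc effect into 19 × (SD/effect)² + 1. Placeholders of 0.6 h for the effect and 0.5 h for the SD give 15 cultures per group.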